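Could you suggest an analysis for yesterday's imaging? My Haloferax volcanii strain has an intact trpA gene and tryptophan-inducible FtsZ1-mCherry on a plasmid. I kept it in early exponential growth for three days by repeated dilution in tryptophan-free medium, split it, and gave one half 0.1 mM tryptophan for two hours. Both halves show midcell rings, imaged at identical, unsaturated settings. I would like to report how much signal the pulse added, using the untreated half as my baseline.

Use the untreated half as your baseline, just as you propose. Calculate each cell's mean pixel value minus background, average by culture, and report treated minus untreated, with uncertainty from independent cultures.

This fusion causes trouble in stationary cultures, where leak produces several dim spots and prolonged induction produces much brighter, lasting foci that are probably aggregates. Your repeated dilutions kept the cells growing far beyond the roughly 12 hours that leak spots need to clear, and your pulse was brief. Faint uninduced rings are expected, and you need no extra regrowth.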